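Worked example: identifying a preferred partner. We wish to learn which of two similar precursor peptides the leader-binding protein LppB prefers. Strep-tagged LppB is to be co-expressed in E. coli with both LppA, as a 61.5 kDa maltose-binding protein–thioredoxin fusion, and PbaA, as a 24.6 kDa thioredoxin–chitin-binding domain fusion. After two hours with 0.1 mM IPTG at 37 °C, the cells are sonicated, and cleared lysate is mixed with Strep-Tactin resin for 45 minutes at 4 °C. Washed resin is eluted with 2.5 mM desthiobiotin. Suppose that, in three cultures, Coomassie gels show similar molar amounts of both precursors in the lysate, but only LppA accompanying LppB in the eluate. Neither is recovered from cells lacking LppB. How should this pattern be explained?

Let's ask whether LppA could simply use up the LppB. Bands visible in lysate imply roughly tens of micromolar of each precursor in the cell, so LppB may well be saturated. However, both precursors compete for it at similar concentrations, and the bound ratio follows their relative affinities multiplied by their free concentrations. With equal affinities we would get about equal occupancy, however scarce LppB was. LppA can only take nearly all of it by binding better.

Could the gel hide equal binding? Coomassie responds roughly to mass, so equimolar PbaA would be 24.6/61.5, or about 40%, as intense. That should be visible beside a clear LppA band, although a few percent occupancy would not be. A complex lasting only seconds could also disappear during minutes of washing, but faster dissociation usually reflects weaker binding. Both fusions are soluble, and the control without LppB excludes direct sticking to resin.

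We should therefore explain the pattern as preferential binding of LppB to LppA over PbaA under these competitive conditions. That answers which partner it prefers. It doesn't establish that PbaA cannot bind at all; if we wanted to know that, we would test PbaA without its competitor.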